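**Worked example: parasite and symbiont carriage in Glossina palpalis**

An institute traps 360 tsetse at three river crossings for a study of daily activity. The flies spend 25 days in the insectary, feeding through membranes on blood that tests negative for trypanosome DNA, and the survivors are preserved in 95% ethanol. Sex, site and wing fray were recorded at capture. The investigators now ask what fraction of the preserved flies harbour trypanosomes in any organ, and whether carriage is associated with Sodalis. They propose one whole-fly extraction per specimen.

The choice of tissue depends on what a fly could recently have eaten. In tsetse killed at capture, PCR may detect trypanosomes that were only swallowed. Their DNA reportedly survives for up to eight days in the abdomen but about a day in the head, which is why field surveys should use the head and proboscis.

These flies, however, have had only clean blood for 25 days. The clearance estimates rest on limited evidence, but this interval is about three times the longer one. Trypanosome DNA still present can reasonably be attributed to infection. Whole-fly extraction is the right choice, and it captures the midgut infections that heads would miss.

The work proceeds as proposed.

1. Let the ethanol evaporate from each fly and place it in its own tube, using clean forceps.
2. Freeze the tube in liquid nitrogen and crush the fly thoroughly. Purify the DNA on a column, observing the kit's tissue limit, and include an extraction blank in each batch.
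3. Run ITS1 PCR for trypanosomes and a chromosomal haemolysin PCR for Sodalis, with positive and no-template controls.
4. Confirm that negative extracts amplify with tsetse primers, and sequence a selection of positive products. Use qPCR to check apparent absence of Sodalis, since conventional PCR misses low densities.
5. Divide the positives for each organism by the number of amplifiable extracts, and give a binomial confidence interval.
6. For each trypanosome species with enough positives, fit a logistic regression on Sodalis status, sex, wing-fray age and site. Including site prevents differences between populations from appearing as an association within them.

The result describes carriage among flies that survived the holding period. It does not locate an infection or show that it could be transmitted. An investigator who needs to know whether infections have matured should dissect fresh specimens.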